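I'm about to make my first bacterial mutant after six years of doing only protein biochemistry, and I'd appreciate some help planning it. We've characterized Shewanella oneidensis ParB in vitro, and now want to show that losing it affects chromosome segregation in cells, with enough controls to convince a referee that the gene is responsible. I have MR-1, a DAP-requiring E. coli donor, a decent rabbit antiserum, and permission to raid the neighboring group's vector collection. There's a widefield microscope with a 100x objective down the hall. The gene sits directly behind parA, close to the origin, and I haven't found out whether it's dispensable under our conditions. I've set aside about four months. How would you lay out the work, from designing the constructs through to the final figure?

I'd make an unmarked, in-frame deletion, then both complement it and restore the native locus. Added parB can fail to rescue even when the Western looks normal, probably through imbalance with ParA. Shewanella may be more tolerant, so try both together.

1. In weeks 1 to 3, clone roughly 750 bp flanks into an R6K sacB vector, using a pir-positive host and donor. Retain about ten codons at each end, sparing parA. Make a repair version with intact parB. Also build an inducible parB construct, preferably mini-Tn7 because excess ParB can disrupt segregation. A pBBR plasmid is the fallback.

2. In weeks 4 to 7, mate at 30°C with 0.3 mM DAP, select without DAP, then counterselect on salt-free LB with 10% sucrose. Screen about 48 colonies, including small ones, with primers outside the flanks. Sequence and immediately freeze two independent mutants, since suppressors can accumulate.

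3. In weeks 8 to 11, complement, using your antiserum to match wild-type ParB levels. Take the repair through both crossovers and sequence it, since the intermediate may remain defective. If step 2 gave only wild type, delete with the extra copy induced, then withdraw inducer to study depletion.

4. In weeks 12 to 14, image DAPI-stained exponential cells. Score anucleate cells and lengths blind, counting 1,000 cells in each of three cultures per strain, because the defect may affect only a few percent. Count at least 5,000 in total to claim full rescue.

That leaves about three weeks spare. The figure needs images, a Western and anucleate frequencies per replicate for wild type, mutant, repaired strain and complement, with empty vector in the first three.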